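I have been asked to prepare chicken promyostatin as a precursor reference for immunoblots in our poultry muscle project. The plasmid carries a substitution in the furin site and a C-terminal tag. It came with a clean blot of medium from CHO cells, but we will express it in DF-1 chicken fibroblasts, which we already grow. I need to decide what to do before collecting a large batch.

That blot tells me what CHO proteases do to this mutant. DF-1 cells could cut it somewhere else and leave mature-sized myostatin in my reference. I have no evidence that they will, but the related protein GDF15 can escape such a mutation in Caco-2 cells, so a pilot is worthwhile.

I'll read through the entire precursor, mature region included, marking every pair of arginines with two residues between them. These are only candidates, as folding may bury them. I'll size the fragments at 0.11 kDa per residue plus tag and glycans, and note which keep the tag.

The deciding step is to put empty vector, wild type and mutant into DF-1 and CHO side by side and blot the reduced conditioned media. Lysates could look uncleaved either way. I'll divide mature signal by the sum of mature and precursor signals, then compare the mutant with its own host's wild type.

If the DF-1 mutant lane has negligible mature protein, I can scale up. Otherwise I'll use CHO, or mutate the suspected second site and recheck both secretion and cleavage.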